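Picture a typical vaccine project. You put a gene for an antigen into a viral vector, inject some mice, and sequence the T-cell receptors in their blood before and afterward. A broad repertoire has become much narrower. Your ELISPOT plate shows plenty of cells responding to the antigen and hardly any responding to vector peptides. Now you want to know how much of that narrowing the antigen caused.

Ask what would have happened with the gene left out. Diversity might have fallen just as far, perhaps tenfold, because sequencing registers every expansion, while your plate reports one cytokine against selected peptides. That figure rests on little evidence, so measure your own.

Give a second group matched empty vector. Sequence both groups before and after, equalize depth, and compare the animals' log fold changes in diversity. The antigen gets credit only for the difference. If there is none, the antigen response may still be real. Compare V and J usage and the space occupied by clones above one percent, where it may show more clearly.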